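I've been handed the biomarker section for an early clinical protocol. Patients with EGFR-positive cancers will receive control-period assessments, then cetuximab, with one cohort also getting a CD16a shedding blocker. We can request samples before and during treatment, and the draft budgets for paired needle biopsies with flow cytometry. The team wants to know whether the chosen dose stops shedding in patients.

My first instinct is to use the biopsies, since that is where NK cells meet coated targets. But staining tells me how much receptor remains after synthesis, internalisation and cleavage have all acted. In mice, an effective combination can leave tumour NK cells and macrophages with less CD16a, probably through those other processes. I could end up rejecting a good dose.

So I'll make blood NK cells primary and keep biopsies exploratory. I need anticoagulated samples stained promptly in the cold, with a CD16 clone that the blocker doesn't obstruct. I'll gate live CD45⁺CD3⁻CD56⁺ singlets, excluding myeloid cells and never selecting on CD16. For each sample I'll calculate 100 × CD16a⁺ NK cells / all NK cells, then subtract that patient's baseline.

Does cetuximab alone produce a fall? Only then can a smaller fall with the blocker count as rescue. I'm borrowing from narrow mouse evidence, so I must check this in the first samples before fixing thresholds. If it's ambiguous, I'll stimulate NK cells with PMA and ask whether the blocker both retains surface CD16a and cuts its release.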